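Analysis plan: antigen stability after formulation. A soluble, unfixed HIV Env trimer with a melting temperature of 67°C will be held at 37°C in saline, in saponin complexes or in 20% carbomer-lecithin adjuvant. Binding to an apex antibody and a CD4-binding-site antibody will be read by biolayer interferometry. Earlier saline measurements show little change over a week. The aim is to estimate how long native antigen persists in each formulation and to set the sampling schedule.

The carbomer-lecithin arm needs its own schedule, because this adjuvant can erase detectable binding within three days despite high thermostability. Saponin complexes should leave roughly half after a week. We will therefore sample carbomer-lecithin at 0, 2, 6, 12, 24, 48 and 72 hours, testing late samples at the lowest practical dilution. Retention will be 100 × response / untreated starting response, within the linear range, for each antibody separately. We will not use their ratio, since both signals can disappear together. These expectations rest on few trimers, so native gels will check our result.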